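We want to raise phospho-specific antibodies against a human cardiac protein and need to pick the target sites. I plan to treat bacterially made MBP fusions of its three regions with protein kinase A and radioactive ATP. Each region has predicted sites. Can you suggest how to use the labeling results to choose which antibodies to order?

Don't choose from the brightest fusion alone. A negative fragment can contain a shorter piece that labels efficiently. That is known for one kinesin fragment pair with Aurora B, so check it with your kinase. Trim each negative fusion around its predicted sites and assay both versions together at equal loading, including a known substrate and inactive-kinase, MBP-only and no-substrate controls. If neither labels in a working assay, demote the region without excluding it. Map all positives by mass spectrometry, and shortlist them as antibody candidates that still need confirmation in native protein.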